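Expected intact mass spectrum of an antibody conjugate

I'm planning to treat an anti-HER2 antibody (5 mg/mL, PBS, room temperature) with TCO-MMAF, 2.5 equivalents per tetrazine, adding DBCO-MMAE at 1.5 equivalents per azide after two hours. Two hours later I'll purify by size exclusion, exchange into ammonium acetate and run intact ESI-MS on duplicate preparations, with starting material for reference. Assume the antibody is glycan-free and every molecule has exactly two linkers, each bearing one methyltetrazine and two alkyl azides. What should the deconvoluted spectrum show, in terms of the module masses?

There is no purification between additions, so leftover TCO-MMAF shares the pot with the azides and later with DBCO-MMAE. To scramble the loading, a mismatched pair would have to react appreciably within four hours.

At 5 mg/mL, the antibody is roughly 33 µM, giving 67 µM tetrazine and 133 µM azide. TCO ligation should consume the tetrazines within minutes, leaving about 100 µM TCO-MMAF. TCO can add to alkyl azides, but at a rough rate constant of 0.01 M⁻¹ s⁻¹ it would claim only about 1% of them. DBCO is essentially unreactive towards methyltetrazine, which will be gone before it arrives anyway. Cross-reaction is therefore too slight to change the main product.

That product carries two MMAF and four MMAE modules, for a total drug-to-antibody ratio of six. Each tetrazine ligation releases one N₂, while the azide cycloaddition loses nothing, so the expected peak is:

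**M = M(starting antibody with linkers) + 2 × M(TCO-MMAF) + 4 × M(DBCO-MMAE) − 56 Da**

Use the complete module masses, including spacers and click handles. The azide reaction is much the slower of the two, so any shortfall in conversion at two hours would appear as peaks lower by whole DBCO-MMAE masses, and would call for a longer second incubation.

There will be no glycoform ladder, although minor variants in the reference, such as retained C-terminal lysine at +128 Da, will carry over with the same offsets. Both preparations should show loss of the starting peak and the same mass for the 4 + 2 conjugate.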